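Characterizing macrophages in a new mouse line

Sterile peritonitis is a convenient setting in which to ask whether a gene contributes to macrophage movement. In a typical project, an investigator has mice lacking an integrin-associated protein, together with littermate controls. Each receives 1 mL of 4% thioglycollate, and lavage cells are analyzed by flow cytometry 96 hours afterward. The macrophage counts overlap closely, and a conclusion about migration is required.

Such counts measure accumulation, which depends on entry and loss together. A mutation that slows both could leave accumulation intact. How commonly this happens is unknown, so two further measurements are needed before migration is declared normal.

The first is stimulated exit. On day 4, animals of each genotype are randomly assigned intraperitoneal lipopolysaccharide (LPS, 1.25 µg in 250 µL) or PBS. Live macrophages are counted four hours later. Provided LPS clearly depletes the controls, log counts are fitted to genotype, treatment and their interaction. The exponentiated interaction is the mutant LPS/PBS ratio divided by the control ratio, and a value above 1 suggests impaired departure.

The second, performed irrespective of any count, is an 18-hour transwell assay. It uses 100,000 LPS-unexposed macrophages above 5 µm pores, with and without 10 ng/mL MCP-1 underneath. Each condition is analyzed separately, because dividing by baseline can erase a general motility defect.

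Concordant differences indicate altered migration. Normal migration requires both confidence intervals to lie within predefined equivalence margins. Other outcomes are inconclusive or assay-specific.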